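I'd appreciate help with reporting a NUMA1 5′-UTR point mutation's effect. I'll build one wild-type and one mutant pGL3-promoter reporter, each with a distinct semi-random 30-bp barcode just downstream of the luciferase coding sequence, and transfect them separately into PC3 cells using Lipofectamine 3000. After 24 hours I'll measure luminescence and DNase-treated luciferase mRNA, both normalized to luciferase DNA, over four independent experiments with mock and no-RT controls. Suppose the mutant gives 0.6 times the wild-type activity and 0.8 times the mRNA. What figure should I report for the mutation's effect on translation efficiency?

I want protein output per transcript, so I start with 0.6 divided by 0.8, which is 0.75. The DNA normalization cancels in that ratio.

My first concern is that each allele has its own barcode, so the two effects travel together. A 30-base insert offers 24 seven-base windows. With roughly 50 abundant microRNA seed families among about 16,000 possible sequences, I get around a 7% chance of a match per barcode. A single site usually represses modestly, and mostly by lowering mRNA, which the ratio already accounts for. Sitting just after the stop codon, the barcode also leaves the protein and its initiation context unchanged. To explain the result, it would have to change output per transcript by a full quarter. That is possible but unlikely, although a contribution to the mRNA difference is somewhat easier to imagine.

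I also wonder whether the protein is keeping up with the message. Firefly luciferase has a cellular half-life of roughly a few hours, so by 24 hours it should track recent translation reasonably well, with the same lag for both constructs. Reporter mRNA should be a small share of the cell's few hundred thousand messages, so I don't expect ribosomes to run short.

I would report a translation efficiency of about 0.75 times wild type, a 25% reduction, defined as luciferase activity per unit mRNA. I would calculate it within each experiment and give the geometric mean and interval, alongside the 0.6 activity and 0.8 mRNA ratios, noting that each allele carried one barcode.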